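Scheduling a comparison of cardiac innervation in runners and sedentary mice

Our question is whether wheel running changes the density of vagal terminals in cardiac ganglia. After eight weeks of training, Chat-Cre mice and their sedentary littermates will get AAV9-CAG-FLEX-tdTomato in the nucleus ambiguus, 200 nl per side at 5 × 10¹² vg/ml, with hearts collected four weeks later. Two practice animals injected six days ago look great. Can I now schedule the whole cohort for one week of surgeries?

Each density value comes from a mouse that has carried the vector long enough for reporter to fill its cardiac terminals. That wait spans the period, two to three weeks after injection, when sudden toxicity has been described with AAV in the ventrolateral medulla. Looking well on day six therefore says little. Late losses could waste months of training and leave you comparing unrepresentative survivors.

Hold off on booking, and revise the dose. You are giving 1 × 10⁹ vg per side, around three to seven times what tracing needs. Diluting your working solution fourfold in sterile PBS gives 1.25 × 10¹² vg/ml, within the suggested 1–2 × 10¹². Inject only the right nucleus, using three 50 nl deposits about 300 µm apart, for roughly 1.9 × 10⁸ vg.

There are no incidence figures from which to budget for losses. Run untrained pilot mice for all four weeks, and confirm that tdTomato immunostaining gives measurable terminals in PGP9.5-positive ganglia. Check their weight, breathing and activity daily against humane endpoints, and start doing so for your two practice animals today.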